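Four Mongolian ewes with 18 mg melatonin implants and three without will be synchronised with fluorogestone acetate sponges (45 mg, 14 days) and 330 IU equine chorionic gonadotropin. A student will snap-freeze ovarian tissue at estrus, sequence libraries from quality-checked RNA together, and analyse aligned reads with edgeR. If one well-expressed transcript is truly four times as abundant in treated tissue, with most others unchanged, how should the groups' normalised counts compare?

I'm taking the fourfold difference in the tissue as given, so I need to ask whether anything between freezing and the count table would change it.

Library preparation and alignment favour some transcripts over others through length, GC content and mappability. But I'm comparing the same transcript in ewes of one breed, so those factors should largely divide out. To erase the difference, its recovery relative to other transcripts would have to be four times poorer specifically in treated samples, and even halving the difference needs a twofold bias aligned with treatment. With snap-frozen tissue, checked RNA and libraries sequenced together, I see no likely source of anything that large. A well-expressed transcript also has little counting noise.

I also wonder about composition, since sequencing measures shares of a library. If this transcript rose from a very substantial 1% of the RNA to four times that amount, the total would grow by only 3%, and simple depth scaling would still give about 3.9-fold. The TMM normalisation in edgeR corrects such shifts by assuming that most transcripts are unchanged, which is true here. Differences in sequencing depth are handled through the effective library sizes.

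So I expect the treated ewes' normalised counts for this transcript to average about four times the controls', giving a log2 fold change near +2, while most other transcripts centre on a ratio of 1. Individual ewes will scatter around those means, but nothing described should systematically hide or inflate the difference.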